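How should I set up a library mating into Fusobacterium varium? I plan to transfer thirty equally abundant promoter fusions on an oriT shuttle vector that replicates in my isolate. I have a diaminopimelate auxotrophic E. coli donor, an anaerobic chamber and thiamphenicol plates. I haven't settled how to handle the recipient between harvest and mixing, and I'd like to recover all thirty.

Best answer: You're choosing a preparation for an organism whose preferences you don't know, and you need lots of separate successes. People usually fill that gap with another species' recipe. Unfortunately, the stress that improves conjugation varies from one bacterium to the next, so popularity is a poor guide.

The popular choice would be heat shock. If your isolate is indifferent to it, you could spend the library on a low-yield mating and lose fusions by chance. There's reason to suspect this: in F. animalis, 15 minutes at 42°C makes no significant difference, but ethanol improves transfer about fourfold. The support is one strain, with no known mechanism, so neither finding is guaranteed in F. varium.

Settle it with a single plasmid first. Divide each of several independent recipient cultures three ways: untreated, 42°C for 15 minutes, and 12% ethanol for 15 minutes. Wash out the ethanol before adding donor, then mate anaerobically for 18 to 20 hours. Use billions of recipients, since untreated F. animalis manages only 10^-8 to 10^-7 and yours could be similar.

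Count viable cells on both sides of the treatment, and choose by total transconjugants, as deaths alone can inflate the ratio. Thirty fusions need about 192 independent transconjugants for 95% confidence. Divide that by your measured efficiency, and add extra cells for uneven representation.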